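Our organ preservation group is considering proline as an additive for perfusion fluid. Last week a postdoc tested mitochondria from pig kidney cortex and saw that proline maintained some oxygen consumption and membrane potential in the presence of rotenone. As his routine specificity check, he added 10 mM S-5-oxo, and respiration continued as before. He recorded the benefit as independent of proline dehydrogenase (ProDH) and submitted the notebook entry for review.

The customary check uses one inhibitor at a generous dose, and its flaw is the assumption that the inhibitor works in every tissue. In mice, 10 mM S-5-oxo curbs proline respiration in liver mitochondria but misses it in kidney. Tetrahydro-2-furoic acid (THFA) is effective in both. That pattern has little independent confirmation and may differ in pigs, but it is reason enough to withhold approval until the following work is done.

1. Above all, repeat the run with 2, 5 and 10 mM THFA. Keep ADP at 2 mM and proline at 5 mM, so that competition with the inhibitor stays constant. Add no glutamate, malate or succinate, as they distort proline's contribution. Pair further S-5-oxo runs with a mouse liver control.
2. Establish which compound inhibits the pig enzyme, using identical doses. Combine 0.25 mg mitochondria with 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate (pH 7.4), and allow 30 minutes at 25 °C.
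3. Quench with half a volume of 10% trichloroacetic acid, followed by a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Half an hour later, measure against a blank lacking proline. Calculate product in mM as A440/(2.58 × path length in cm).
4. Verify that the potential tolerates atpenin A5 as well as rotenone, and that myxothiazol eliminates it.
5. Since preservation concerns ATP, add oligomycin after ADP, rotenone and proline. A gain in polarization means that the synthase was making ATP, whereas a loss means that it was consuming ATP. THFA should cancel the benefit of proline, and extra glutamate should be no substitute.

If these checks hold and the signals yield to THFA, amend the entry to say that the benefit depends on ProDH and that S-5-oxo was ineffective under these conditions.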